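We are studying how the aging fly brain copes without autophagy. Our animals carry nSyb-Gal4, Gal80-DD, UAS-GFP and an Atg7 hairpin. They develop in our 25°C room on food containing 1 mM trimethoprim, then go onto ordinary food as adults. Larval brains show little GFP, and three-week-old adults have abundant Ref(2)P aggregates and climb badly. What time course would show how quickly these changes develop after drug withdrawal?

The detail that stands out is your 25°C room. There, Gal80-DD leaves considerable nSyb-Gal4 activity even with trimethoprim present, so aggregates could have been forming since larval life. Faint GFP offers little reassurance, because a hairpin can act at expression levels that a protein reporter misses.

Before building a time course, move development to 18°C, keeping the drug at 1 mM. You need both measures. Raise a control hairpin alongside, and switch newly eclosed flies to drug-free food at 25°C.

Let Ref(2)P itself tell you whether repression held. Stain larvae from four conditions, 18°C and 25°C, each with and without drug, followed by adult brains on day 1 and at later ages. Assay climbing weekly from day 1 in five or more groups of 10–15 males per genotype. A deficit at the first session points to developmental leak. Use GFP immunostaining on days 1 and 7 to confirm induction.

Even cool rearing can leave some autophagy-marker buildup in new adults, so measure later accumulation against your day-1 baseline and age-matched controls.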